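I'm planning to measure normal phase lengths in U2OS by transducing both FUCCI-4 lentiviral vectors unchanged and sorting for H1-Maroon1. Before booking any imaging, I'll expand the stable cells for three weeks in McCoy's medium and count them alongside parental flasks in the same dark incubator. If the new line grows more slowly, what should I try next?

**Best answer.** Most people blame phototoxicity when fluorescent cells lag, but yours won't have been imaged yet.

What remains is something added for observation that stays in contact with the cells' working parts. Such aids can suppress the very activity you hope to see. Anaesthetising zebrafish embryos to hold them still during mild heating abolishes one heat shock reporter's response, probably because it depends on muscle activity.

Your viewing aid is an extra linker histone, continuously present on chromatin. Stable lentiviral H1-Maroon1 can hinder U2OS proliferation, so your supposedly normal cycle could come out too long. Evidence is sparse, and neither the size nor the mechanism is settled.

Go back to the SLBP plasmid and remove H1-Maroon1 before packaging: verify the EcoRI sites, digest, purify the backbone, religate and sequence. The remaining three colours identify G1, S and G2. They all oscillate, so add a different drug marker to each vector. Sort at least 48 hours after splitting, and don't collect the brightest Cdt1/SLBP double positives as G1, because many are quiescent or senescent. Then repeat your growth comparison.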